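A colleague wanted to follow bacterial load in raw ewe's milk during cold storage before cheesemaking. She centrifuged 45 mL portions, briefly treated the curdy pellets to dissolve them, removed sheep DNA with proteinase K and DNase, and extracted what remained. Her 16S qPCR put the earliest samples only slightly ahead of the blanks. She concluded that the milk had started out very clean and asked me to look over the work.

Her first spin may have cost her signal. Centrifuging untreated milk clots casein with the bacteria, and briefly dissolving the pellet, even with ample EDTA, is no substitute for preventing that. She should add 3 mL of 0.5 M EDTA (pH 8.0) and 2 mL TE to each 45 mL before centrifuging. In host-depleted cow's milk, expect three- to fourfold more signal this way. Support is limited and does not cover sheep, so she should compare both orders on replicate portions of one milk, then repeat the storage series using one order throughout.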